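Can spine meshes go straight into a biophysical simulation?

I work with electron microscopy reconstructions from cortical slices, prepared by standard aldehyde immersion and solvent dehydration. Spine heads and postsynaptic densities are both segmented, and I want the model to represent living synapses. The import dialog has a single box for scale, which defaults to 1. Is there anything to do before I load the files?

Yes, adjust the two structures individually before importing. Relative to high-pressure freezing, your preparation can shrink heads substantially without altering postsynaptic densities. No single scale handles both: the default leaves heads cramped, while one that restores them adds roughly 50% to synaptic area.

Begin with ×1.22 for head diameter, which gives ×1.81 for volume, and hold the densities at ×1. Published findings are inconsistent, so verify each factor by freezing some tissue from the same animals and comparing its size distributions with those of your fixed samples.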